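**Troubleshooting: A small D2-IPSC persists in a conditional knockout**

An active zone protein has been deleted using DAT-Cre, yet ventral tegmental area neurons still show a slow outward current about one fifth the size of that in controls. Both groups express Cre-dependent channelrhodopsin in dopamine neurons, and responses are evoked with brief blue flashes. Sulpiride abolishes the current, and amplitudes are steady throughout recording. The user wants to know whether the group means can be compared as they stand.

**Assessment:** A residual current overstates survival when the stimulus reaches a source that the deletion spared. This happens with electrical stimulation, which recruits norepinephrine axons whose transmitter acts on the same D2 receptors. Such experiments call for UK14,304 in both genotypes, followed by reversal with idazoxan. Here, light excites only the dopamine neurons carrying the opsin, so that extra pharmacology is unnecessary.

**Action:** Proceed with the ordinary comparison.

1. Confirm, as in any optogenetic experiment, that the flashes drive comparable firing in both groups.
2. Take the mean of three stable peaks per cell, and combine cells into one value per animal.
3. Divide the knockout group mean by the control group mean and multiply by 100. Resample animals to obtain the confidence interval.
4. Compare responses to applied dopamine, divided by capacitance, to check that postsynaptic sensitivity is unchanged.

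**Interpretation:** Report that about 20% of light-evoked D2 transmission persists. Avoid claiming that release can occur without the protein, because a little may remain after deletion.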